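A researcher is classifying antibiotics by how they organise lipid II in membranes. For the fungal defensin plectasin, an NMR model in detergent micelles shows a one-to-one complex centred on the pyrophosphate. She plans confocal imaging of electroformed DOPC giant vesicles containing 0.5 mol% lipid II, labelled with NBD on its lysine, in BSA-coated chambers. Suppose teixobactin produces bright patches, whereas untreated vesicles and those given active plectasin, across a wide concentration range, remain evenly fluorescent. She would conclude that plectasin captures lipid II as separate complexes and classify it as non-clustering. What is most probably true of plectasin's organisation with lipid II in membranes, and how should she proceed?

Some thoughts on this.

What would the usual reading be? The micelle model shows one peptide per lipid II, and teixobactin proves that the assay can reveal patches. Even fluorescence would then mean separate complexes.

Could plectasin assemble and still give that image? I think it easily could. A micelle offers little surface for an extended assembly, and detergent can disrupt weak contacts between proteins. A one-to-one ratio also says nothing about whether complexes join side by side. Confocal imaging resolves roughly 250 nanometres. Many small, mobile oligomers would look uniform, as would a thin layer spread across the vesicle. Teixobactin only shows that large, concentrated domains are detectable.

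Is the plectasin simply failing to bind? It might be, because its activity was established against native lipid II. She is assuming that the labelled molecule is the same target. Yet NBD adds bulk to the stem lysine and removes its charge.

Does teixobactin test that assumption? No, it leaves the stem free. A folded defensin covering the headgroup could need the stem for binding or for packing against neighbours, and a micelle model cannot exclude such contacts in a bilayer. If the dye obstructs them, sharper imaging would not help. Nor would a binding check clear the probe, since binding could survive while assembly fails.

I think plectasin probably does cluster lipid II, with the lysine label the leading suspect for a false negative. She should withhold the classification and repeat the titration with NBD at the far end of the undecaprenyl tail, leaving the headgroup untouched. She should then confirm assembly by atomic force microscopy on bilayers with and without unlabelled lipid II, for which 1 mol% is a customary level.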